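Dorsomorphin is given to zebrafish embryos to block a developmental signal and reveal what that signal does. Its water-dissolved salt reportedly has much less effect on embryos still inside their egg envelope, which probably limits access, although that is untested. Comparing peeled and unpeeled siblings is the recommended check.

In cellulose analysis, acid is meant to break a powder down into sugars. Some coarse grades give too little glucose after the usual hour of soaking, probably because acid enters their packed particles slowly. Grinding and longer soaking raise the yield. In both cases, an apparent property of the sample may really be a failure to get into it.

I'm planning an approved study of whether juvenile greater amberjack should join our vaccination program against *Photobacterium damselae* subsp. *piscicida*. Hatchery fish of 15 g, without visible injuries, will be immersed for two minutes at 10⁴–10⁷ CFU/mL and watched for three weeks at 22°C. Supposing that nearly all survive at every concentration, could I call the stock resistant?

My treatment also stays outside unless it can cross a covering, so a feeble response would be ambiguous. The bacterium takes the place of drug or acid, and skin and mucus that of envelope or packing. I might declare vaccination unnecessary for fish that would succumb after a scrape on a farm net.

In the related yellowtail kingfish, brief baths cause low, erratic mortality even at 10⁷ CFU/mL, whereas a small cut makes it dose-dependent. For amberjack this is only a suspicion, and further titration would be a poor test of it.

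With wounding approved, I'll anesthetize all the fish and give half one 1–2 mm tail cut just before the bath, using about twenty per treatment and dose across two tanks. Marked kingfish can share tanks because uninjured ones rarely catch the infection, but I can't assume that here, so I'll house treatments separately and include cut, sterile-bath controls. If entry is limiting, deaths confirmed by kidney culture and PCR should rise with dose in cut fish while staying low in intact ones.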